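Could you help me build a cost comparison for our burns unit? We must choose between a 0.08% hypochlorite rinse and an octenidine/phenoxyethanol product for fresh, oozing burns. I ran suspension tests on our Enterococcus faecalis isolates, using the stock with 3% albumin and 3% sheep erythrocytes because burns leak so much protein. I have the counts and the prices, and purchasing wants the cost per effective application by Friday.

Your counts arise from bacteria and load competing for chlorine, and erythrocytes may consume too much, unfairly penalizing hypochlorite. Low albumin alone would flatter it. Composition outweighs protein content, so retest before costing.

Prepare the inoculum in peptone broth (1.5% casein peptone, 0.5% soy peptone, 0.5% salt). Hold one part with one part 0.3% albumin for two minutes, then add eight parts product, reaching 2 g/L peptone and 0.3 g/L albumin. Base your comparison on samples neutralized at 1, 5 and 15 minutes. Validation is sparse, so settle close decisions using equally diluted acute exudate.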